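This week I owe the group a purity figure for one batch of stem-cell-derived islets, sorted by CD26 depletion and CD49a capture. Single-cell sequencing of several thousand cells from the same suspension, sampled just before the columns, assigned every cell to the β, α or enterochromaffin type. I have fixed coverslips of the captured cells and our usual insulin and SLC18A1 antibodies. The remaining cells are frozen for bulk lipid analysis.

Do I need somatostatin in my second channel? That matters when the starting clusters contain δ cells, which can be captured alongside β cells and go unnamed by SLC18A1. Labs see this inconsistently, so it deserves checking in any batch that might contain them. Here, the sequencing already covers this very suspension and shows no δ population for the beads to collect. I will use insulin and SLC18A1 as planned, count several hundred DAPI+ cells, and report the insulin-only share as estimated purity, with the enterochromaffin share beside it.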